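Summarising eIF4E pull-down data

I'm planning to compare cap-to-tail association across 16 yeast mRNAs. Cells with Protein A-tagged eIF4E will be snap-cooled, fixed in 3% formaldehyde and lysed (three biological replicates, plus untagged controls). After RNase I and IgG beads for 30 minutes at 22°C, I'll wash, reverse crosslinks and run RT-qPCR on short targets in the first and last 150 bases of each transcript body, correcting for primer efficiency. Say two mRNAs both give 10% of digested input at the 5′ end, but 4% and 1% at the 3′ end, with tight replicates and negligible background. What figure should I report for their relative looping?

Your 5′ recovery measures how well each message is captured through eIF4E, and the 3′ recovery measures how much of the other end comes with it. Dividing gives 4/10 = 0.40 and 1/10 = 0.10.

If that comparison proved wrong despite clean controls, I would look first at digestion. A cut between the 3′ target and its crosslinked anchor releases the target from the beads while leaving it measurable in the input, so a more distant target could look less looped. But short amplicons within the last 150 bases can differ in position by only roughly 80 bases. A fourfold loss over that distance needs about one cut per 60 bases, enough to destroy most copies of the amplicons too, along with the least favourable primer placement. Formaldehyde can also anchor the complex within the 3′ UTR, shortening the vulnerable stretch. Some bias is plausible, but fourfold is unlikely if your targets follow the main polyadenylation sites.

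The opposite failure is incomplete digestion, which lets a 3′ end come down on continuous RNA without any loop. Untagged controls can't reveal that. To explain the gap, though, about 30% of one captured message would have to survive uncut from end to end while little of the other did. That is unlikely after an effective 30-minute RNase I digest, and a mid-transcript amplicon on your existing samples would check it directly.

I would report a fourfold difference in relative cap-to-tail association, giving the 3′/5′ recovery ratios of 0.40 and 0.10. Describe these as closed-loop indices for eIF4E-bound mRNA. They don't establish that 40% and 10% of all copies are looped, because crosslinking is incomplete and copies without eIF4E aren't sampled.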